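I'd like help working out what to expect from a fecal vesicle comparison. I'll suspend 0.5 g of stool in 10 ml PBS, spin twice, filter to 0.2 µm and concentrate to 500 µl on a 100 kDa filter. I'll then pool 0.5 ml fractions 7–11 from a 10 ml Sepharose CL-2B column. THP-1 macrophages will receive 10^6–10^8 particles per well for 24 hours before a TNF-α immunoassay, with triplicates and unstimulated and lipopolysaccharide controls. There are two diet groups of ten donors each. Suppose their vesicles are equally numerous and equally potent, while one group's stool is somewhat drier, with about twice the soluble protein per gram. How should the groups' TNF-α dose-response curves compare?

The main route by which the extra protein could matter is carryover into your vesicle pool. The 100 kDa filter passes much of the small protein but concentrates large proteins and complexes along with the vesicles. On a 10 ml CL-2B column, fractions 7–11 span 3–5.5 ml, covering the void peak, while most soluble protein elutes later. Fraction 11 may catch its leading edge, but you would be doubling a small remainder, then diluting it to the particle dose. To separate the curves, that remainder would have to supply a substantial share of the stimulation or the particle count. That is unlikely beside bacterial vesicles rich in lipopolysaccharide and lipoproteins. Free endotoxin aggregates and flagellar fragments can co-elute, but twice the soluble protein doesn't imply twice as much of those.

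The filters also adsorb material and can foul, so the drier stool may filter more slowly and lose more vesicles. Because you dose by particles counted after purification, this changes yield without changing the dose. It would need to remove a particularly potent or weak subpopulation preferentially to alter activity per particle, and a modest difference in solids, after twentyfold dilution and two spins, gives little reason to expect that. Likewise, fecal proteases could degrade secreted TNF-α, but most are small enough to be depleted by both the concentrator and the column, leaving little to act in the well.

I would expect the two groups' curves to overlap within donor variation, with TNF-α rising with particle dose and showing similar position and slope, and a similar plateau if you reach one. The lowest dose may sit near the unstimulated control. The twofold difference in soluble protein should not produce an appreciable shift, provided you keep dosing by particle count in the final pool.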